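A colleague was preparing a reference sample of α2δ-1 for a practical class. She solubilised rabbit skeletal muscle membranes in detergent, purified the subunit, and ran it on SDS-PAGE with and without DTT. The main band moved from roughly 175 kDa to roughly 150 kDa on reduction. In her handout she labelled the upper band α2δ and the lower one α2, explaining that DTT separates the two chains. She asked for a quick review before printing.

Her labels are reasonable, and the handout can go ahead.

A downward shift of this kind is misleading with soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells. That recombinant material can stay largely a single chain and still run some 20 kDa lower with DTT, so a claim of cleavage there needs evidence that the large species has really lost its C-terminus and some mass.

Her sample, however, came from muscle membranes. It is the native, membrane-anchored subunit, which is normally cut into α2 and δ during maturation, with disulphide bonds holding the two together. Reduction releases δ and leaves α2 to run faster by itself. Her gel shows the expected behaviour of a protein already known to have two chains, so she has no need for extra blots or mass spectrometry.

She should give both sizes as apparent masses, as usual for a glycoprotein, and name the tissue. A suitable legend would read, "Native α2δ-1 from rabbit skeletal muscle runs near 175 kDa. Reduction releases δ, leaving α2 near 150 kDa."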